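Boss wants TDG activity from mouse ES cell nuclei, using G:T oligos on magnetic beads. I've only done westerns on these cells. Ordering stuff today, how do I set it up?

I'd use a fluorescent duplex on streptavidin beads and measure label released after alkali cleavage. Order an HPLC-purified strand of about 40 bases with 5′ fluorescein, 3′ biotin and a central T opposite G, in a CpG context, which TDG prefers. Both tags belong on the T strand. Also order a complement giving a normal A:T pair as the nuclease control, and a G:U version as an easier substrate.

You'll also need streptavidin magnetic beads, a magnet, black plates, recombinant TDG, Ugi, herring sperm DNA, protease inhibitors and a nuclear extraction kit. Try to get Tdg knockout cells, or order siRNA, because MBD4 also cuts G:T. Your westerns will confirm depletion.

Start with 10 to 20 million cells, free of feeders. Extract nuclei in about 400 mM salt, aim for at least 3 mg/ml protein, and freeze single-use aliquots at −80 °C. Anneal the labelled strand with a 1.5-fold excess of complement by heating to 95 °C and cooling slowly. Bind about 0.5 to 1 pmol per reaction to the beads and wash.

Try 5, 10 and 20 µg extract in 50 µl of 25 mM HEPES pH 7.5, 1 mM DTT, 2 mM EDTA and 0.1 mg/ml BSA, keeping final salt near 50 mM. Leave out magnesium to limit nucleases. Mix at 30 °C for 30, 60 and 120 minutes. Include buffer-only and recombinant TDG controls, and add Ugi to block UNG in G:U reactions.

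Include herring sperm DNA as a competitor in samples and controls, starting at 1 µg/ml. Without it, other nuclear proteins may cover the substrate, so more extract can give less cleavage. The right amount for TDG on beads is uncertain, so titrate from zero with 20 µg extract and use the lowest amount that gives maximal cleavage without inhibiting recombinant TDG.

Save the supernatant, then treat the beads with 0.1 M NaOH, starting with 30 minutes at 37 °C. Check with recombinant TDG on G:U that longer treatment releases no more. Bring both supernatants to pH 8, read them at fixed gain, add the signals and subtract the A:T value.

Expect weak G:T activity, since TDG clings to its product. If it's too faint, run the same oligos on a 15 to 20% urea gel, which separates specific cleavage from degradation, or try 5-carboxylcytosine opposite G, which is more specific for TDG.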